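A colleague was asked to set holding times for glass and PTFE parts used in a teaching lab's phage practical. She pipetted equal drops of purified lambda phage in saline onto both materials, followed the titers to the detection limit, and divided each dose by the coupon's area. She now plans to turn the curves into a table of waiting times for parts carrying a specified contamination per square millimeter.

The table needs survival at known infectious units per area actually wetted. Coupon area hides the fact that her drops spread thinly on glass and beaded densely on PTFE. Denser deposits last longer, so her curves describe different contamination levels.

She should photograph the footprints and repeat with concentration = specified density × footprint / drop volume, adding a tenfold lower density and reporting doses and drying times. Waiting times should come from those curves and their confidence intervals. The density effect needs this check on PTFE, and the table should exclude soiled parts.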